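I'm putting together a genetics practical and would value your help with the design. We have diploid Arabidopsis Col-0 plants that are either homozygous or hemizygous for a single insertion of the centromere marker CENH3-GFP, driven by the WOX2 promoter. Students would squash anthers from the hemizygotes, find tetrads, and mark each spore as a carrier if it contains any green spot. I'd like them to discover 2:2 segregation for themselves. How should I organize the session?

Expect noncarriers to score positive too. Meiocytes, tetrad spores and young microspores typically have one autofluorescent green dot until the mid-uninucleate stage, and your marker appears only in late uninucleate spores. Centromere counts are workable then, though slightly low, probably through overlap.

Labs' results vary, so before term, image wild type and your homozygote across stages with identical settings. Find where wild type is dotless and most reporter nuclei show five dots, with none above five. Have students score free spores of that age and test for a 1:1 ratio.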